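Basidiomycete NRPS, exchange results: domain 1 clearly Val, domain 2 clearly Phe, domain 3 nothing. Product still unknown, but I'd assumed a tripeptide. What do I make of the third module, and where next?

I'd treat module 3 as unassigned and keep the tripeptide as a working hypothesis. Its substrate may be missing from your panel, the excised domain may be misfolded, or it may work without exchanging, since exchange needs adenylation to run backwards. It could also be naturally inactive, giving a dipeptide or a product made by reusing another module.

Check the sequence first, since that's quickest. Confirm the intron calls against cDNA, then look at the core motifs, the catalytic A10 lysine and the carrier serine. Degenerate motifs suggest an inactive module, while replacement of the aspartate that binds the substrate's amino group suggests a hydroxy or keto acid. Specificity predictions are unreliable in basidiomycetes.

If the sequence looks intact, rescreen the whole panel by hydroxylamine trapping, which needs only the forward reaction. Incubate 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl2, 150 mM hydroxylamine and 75 mM Tris (all pH 8) for 16 hours at 30 °C. Add acidic ferric chloride, spin and read at 540 nm against no-enzyme and no-substrate controls. Confirm hits by carrier loading MS.

If that's negative, run gel filtration. Remake aggregated protein with its carrier domain and wider boundaries, expressing at 16 °C. Rescreen well-behaved protein by trapping and by exchange (2 to 5 µM, two hours), with domain 1 as a positive control. Use pools at 1 mM per compound, covering ornithine, 2-aminoadipate, beta-alanine, D-amino acids, and hydroxy, keto and aryl acids, plus anything neighbouring genes suggest.

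The most decisive step, especially if that stays blank, is to express the full cDNA in Aspergillus and compare extracts with an empty-vector control by LC-MS. Feeding labelled valine and phenylalanine will flag the product, even if it's modified, and MS/MS should show whether there's a third residue.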